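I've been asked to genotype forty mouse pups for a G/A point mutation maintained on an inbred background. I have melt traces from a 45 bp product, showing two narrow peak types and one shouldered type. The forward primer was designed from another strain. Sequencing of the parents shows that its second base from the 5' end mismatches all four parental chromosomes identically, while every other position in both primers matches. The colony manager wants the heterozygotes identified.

Does that mismatch change anything? It could if only one chromosome carried it, since even a 5' mismatch can delay one allele and push a heterozygote's trace toward the other allele's homozygote. But every chromosome these pups could inherit presents the same primer sites. Any loss of annealing affects both alleles equally, so their ratio should stay balanced. Seeing just one shouldered shape fits that.

I'll keep the assay, score against our usual genotype controls, and send the manager the shouldered group as the heterozygotes.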